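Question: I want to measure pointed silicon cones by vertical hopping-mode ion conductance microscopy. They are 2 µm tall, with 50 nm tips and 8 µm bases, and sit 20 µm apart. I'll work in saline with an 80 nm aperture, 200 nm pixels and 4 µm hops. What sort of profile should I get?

Best answer: A point smaller than the probe raises the question of whether the object will trigger a reading. Slender needles can vanish from such scans, probably because walls almost parallel to the pipette hardly obstruct its current, letting it descend to the substrate.

That requires steep sides. Yours spread about 4 µm outward over a 2 µm drop, putting them roughly 63° from vertical. They face the pipette well enough to stop it all the way up.

Expect clear cones of nearly full height, with slightly rounded summits. Scan vertically as planned, level the image on the surrounding substrate, and read the profiles in the ordinary way.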